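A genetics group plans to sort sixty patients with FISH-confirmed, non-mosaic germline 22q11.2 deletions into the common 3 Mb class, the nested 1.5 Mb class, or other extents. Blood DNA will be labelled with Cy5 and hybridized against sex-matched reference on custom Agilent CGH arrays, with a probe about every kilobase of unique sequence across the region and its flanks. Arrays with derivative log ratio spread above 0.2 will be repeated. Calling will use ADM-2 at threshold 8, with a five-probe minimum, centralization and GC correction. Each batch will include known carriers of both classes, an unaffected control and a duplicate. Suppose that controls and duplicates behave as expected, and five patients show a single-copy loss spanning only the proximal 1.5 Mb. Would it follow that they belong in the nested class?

What I need to establish is whether a 3 Mb deletion, or some other extent, could masquerade as a proximal 1.5 Mb loss. Centralization is my first concern, because it assumes that the dominant signal represents two copies. On a targeted array, a deletion can occupy enough probes to shift that baseline, and by different amounts in the two classes. However, a shift moves all ratios together and cannot create a step midway through a deletion. The flanks provide a normal level, and known carriers of both classes come out correctly under the same processing.

Could the distal half be deleted but missed? A single-copy loss has an ideal log2 ratio of minus one, and that interval contains hundreds of unique probes. Even with some compression, the signal would stand far above a spread of 0.2. Mosaic dilution is excluded, and neither dye bias nor GC waves should erase so large a change. A distal deletion in the reference could cancel one in a patient, but it would also produce an apparent gain in the unaffected control and shorten the known 3 Mb deletion.

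The low-copy repeats deserve thought because their copy number varies between patients and reference, and the breakpoints lie within them. Unique probes cannot locate a junction inside those blocks. Yet the classes are defined by which blocks bound the loss, A to B for the nested class and A to D for the common one. The unique sequence between blocks settles that, and this probe density would distinguish an A to C deletion or an atypical endpoint in unique sequence. The usual FISH probes cannot separate the classes, but FISH is only being used to confirm that a deletion exists.

I see very little risk of misclassification. With loss across the proximal interval and normal copy number beyond it, I am confident that the five patients belong in the nested class, and I would proceed as planned.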